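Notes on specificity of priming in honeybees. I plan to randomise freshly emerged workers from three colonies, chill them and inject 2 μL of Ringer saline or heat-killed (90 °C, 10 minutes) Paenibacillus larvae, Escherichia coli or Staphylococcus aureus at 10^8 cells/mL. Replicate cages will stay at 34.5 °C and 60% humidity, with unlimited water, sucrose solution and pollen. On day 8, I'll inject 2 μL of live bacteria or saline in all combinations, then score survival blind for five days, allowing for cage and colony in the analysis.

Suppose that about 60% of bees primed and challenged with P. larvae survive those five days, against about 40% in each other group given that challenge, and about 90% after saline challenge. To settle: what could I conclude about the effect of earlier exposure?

If this result misled you, one route would be that priming killed frail bees and left hardier ones to challenge. To turn 40% into 60%, though, P. larvae priming would have to remove an extra third of the bees, all of them otherwise destined to die. That is unlikely from this inoculum and would be obvious in your day 8 counts.

The step your controls see less well is the heating, because P. larvae spores can survive 90 °C for ten minutes. However, this species sporulates poorly in ordinary fresh culture, and an infection growing in the haemolymph for thirteen days should cost lives, which fits poorly with 90% survival after saline challenge. Silent persistence remains possible, so plate the heated suspension before calling it dead. It would alter the mechanism, while leaving the benefit of exposure intact.

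You could conclude that earlier exposure to the P. larvae preparation improves five-day survival of an injected P. larvae challenge by about 20 percentage points, whereas the other two preparations do no better than saline. Wounding or bacterial exposure in general does not explain that. This supports specific priming, and your reciprocal challenges will show whether the protection is confined to P. larvae or extends to the other bacteria.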